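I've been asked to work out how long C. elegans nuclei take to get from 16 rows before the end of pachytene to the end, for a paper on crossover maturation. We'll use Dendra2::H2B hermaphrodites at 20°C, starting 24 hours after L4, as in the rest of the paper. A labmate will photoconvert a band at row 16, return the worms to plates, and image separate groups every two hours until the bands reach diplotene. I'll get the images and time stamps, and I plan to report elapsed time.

Germline nuclei cross fewer rows per hour as they go through prophase, so a row near the end of pachytene stands for more time than a row near the transition zone. That matters whenever someone turns a row count into hours with an assumed speed. In mid-to-late pachytene, one row per hour gives a time about a third too short.

Does an assumed speed enter my calculation anywhere? It doesn't. We mark the nuclei at the position of interest and see when they arrive, using the strain, age and temperature that the paper is about. The hours come from the clock, and whatever slowing occurs is already included in them. Simple subtraction is right.

Here is how I'll handle the files.

1. I'll match each gonad to its conversion image and take that image's time stamp as zero.
2. In the later image, I'll find the end of pachytene, where the rows narrow to two nuclei. This is the same landmark used to place the band.
3. I'll score the band as having arrived if its middle is at or beyond that point, applying the same definition to every gonad.
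4. I'll subtract the conversion time from the imaging time for each worm individually, since they won't all be converted at once.
5. I'll plot the fraction of bands that have arrived against elapsed time and read off the time at which half have done so.
6. I'll report that as the median transit time, along with the number of gonads and the two-hour sampling interval.

The methods paragraph will give the starting row, the landmark, the age and the temperature. My labmate can go ahead as planned, and the measured hours will go into the paper as they stand.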